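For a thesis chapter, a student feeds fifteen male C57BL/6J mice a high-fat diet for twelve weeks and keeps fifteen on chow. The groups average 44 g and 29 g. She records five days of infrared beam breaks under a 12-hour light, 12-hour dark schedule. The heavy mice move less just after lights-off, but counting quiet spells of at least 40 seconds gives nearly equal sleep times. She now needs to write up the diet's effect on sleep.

Writing "the diet did not affect sleep" would present a possible measurement failure as a biological finding. Obese mice typically sleep an hour or two more per day by EEG, notably at night, and converting beam breaks to sleep can remove that difference altogether.

**1. Can she rescue the result by reanalyzing the quiet spells?**

She cannot. Cutoffs of 20, 30 and 50 seconds fail along with 40, so a null that survives all of them offers no comfort. Longer cutoffs are untested, and no correction factor exists. A broad mouse may interrupt a beam with slight movements, breaking up its quiet spells, but this is only a hypothesis. Diet can also change sleep without changing activity to match.

**2. What belongs in the chapter, and what further work would answer the question?**

She should sum each mouse's counts for the light phase, the dark phase and successive two-hour bins, then compare groups with the mouse as the unit. The chapter should call this locomotor activity and explain that it cannot establish whether sleep differs.

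To compare sleep, she must record EEG/EMG in both groups. Telemetry with video tracking would supply movement too, though scoring sleep from video would need separate validation. She should weigh the animals throughout, as tethers in sparsely bedded cages without nests can halt normal high-fat weight gain. If she adds recently switched mice, she should regress each outcome on both current weight and percentage weight change.

**3. How could she tell whether a simpler measure is adequate later?**

The error in individual animals is unknown, so she must collect that measure and EEG simultaneously in both groups and both phases. For each mouse, bias = proxy sleep − EEG sleep. Then comparison error = mean obese bias − mean lean bias. This must be small relative to the expected effect, since an error of minus one hour would cancel a true one-hour excess. Any cutoff she tunes must then pass the same check in different mice.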